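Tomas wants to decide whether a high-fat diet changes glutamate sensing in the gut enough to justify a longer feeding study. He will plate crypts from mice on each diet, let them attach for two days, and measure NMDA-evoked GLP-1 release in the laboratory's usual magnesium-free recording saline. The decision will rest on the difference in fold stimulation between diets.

Taken at face value, his diet effect could really be unequal cell loss, because adherent crypts can come away rapidly in saline lacking magnesium. Before committing the plates, Tomas should give spare wells from each diet the entire protocol with either 0 or 1.2 mM Mg²⁺, all else equal, counting marked fields at the start and finish. If loss is confined to zero magnesium, the first thing to try is the lowest level both groups tolerate. GLUTag cells withstand omission but cannot represent his mice, so he should keep the crypts and use one shared concentration.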